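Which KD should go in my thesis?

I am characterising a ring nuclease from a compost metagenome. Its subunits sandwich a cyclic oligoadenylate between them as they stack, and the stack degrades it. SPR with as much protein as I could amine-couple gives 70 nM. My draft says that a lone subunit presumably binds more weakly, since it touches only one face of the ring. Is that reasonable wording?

Best answer: Quoting that number could understate the affinity, perhaps by tens of times, and your caveat may point the wrong way. Stacking need not tighten binding detectably, but it enables cleavage, and escaping fragments inflate the fitted off-rate.

Keep halving the protein concentration used for coupling until the fitted KD levels off, and put that plateau in your thesis. Alongside, inject a confirmed non-cleavable analogue, whose KD should stay constant and match the plateau. This behaviour is not widely established, so that control matters. If your signal disappears first, quote an upper bound.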